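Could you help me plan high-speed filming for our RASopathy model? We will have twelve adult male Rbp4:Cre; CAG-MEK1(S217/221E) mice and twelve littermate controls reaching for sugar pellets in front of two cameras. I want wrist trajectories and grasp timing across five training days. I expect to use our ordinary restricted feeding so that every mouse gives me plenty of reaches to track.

Replace the restricted feeding with a 2-4 hour fast for both groups, then film one 5-minute session daily. Your driver also recombines in liver, and these mutants have enlarged livers. They can sicken and die on ordinary restriction, though this rests on unsystematic observation and has no confirmed cause. Brief fasting supports learning, while better survival is only a hope.

Set humane endpoints, confirm health during free feeding, and begin at 2 hours, weighing and inspecting daily. Keep filming while they stay well, and stop the fasts if mutants deteriorate.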